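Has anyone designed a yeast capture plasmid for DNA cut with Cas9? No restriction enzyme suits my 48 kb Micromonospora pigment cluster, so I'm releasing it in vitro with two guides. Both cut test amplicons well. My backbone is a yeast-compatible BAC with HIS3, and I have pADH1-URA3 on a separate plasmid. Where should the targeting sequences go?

Put about 1 kb upstream of pADH1 and another 1 kb downstream of URA3. Cas9 changes how you free the target, but the vector can still close on itself, so long arms alone give largely empties. The familiar alternative, 50 bp hooks inside the cassette, can leave you without clones, and you can't stretch that insertion beyond roughly 130 bp.

Take both arms from between the guide cuts, in genomic order and orientation, without trimming the terminal genes' promoters. Assemble them around the cassette in your BAC. Leave just a short linker between promoter and URA3, containing an otherwise absent site such as PmeI, and linearize there. Yeast can use arms set back from the ends. Doing so discards URA3, whereas self-closure switches it on.

Transform spheroplasts using 0.1–0.2 µg vector and 2–4 µg cleaved DNA, selecting without histidine on 1 mg/ml 5-FOA. Direct support for this layout is sparse, so verify yours with left, middle and right PCRs and a plasmid digest.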